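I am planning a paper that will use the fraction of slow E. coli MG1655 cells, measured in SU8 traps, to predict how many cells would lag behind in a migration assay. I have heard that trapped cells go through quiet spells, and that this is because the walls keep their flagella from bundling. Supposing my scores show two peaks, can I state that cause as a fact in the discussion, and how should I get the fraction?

Two-peaked scores arise when each film is reduced to one number while cells are switching between vigorous and weak motion. The low peak collects swimmers filmed mostly while quiet, along with any cells that stay slow.

You can state the switching as a fact, but not that cause. Hindered bundling is one possibility, and sticking, changes of position and motor pauses are others. You could write, "Trapped cells switch between high and low motion, possibly because the walls interfere with flagellar bundling."

Your analysis is the same whichever is right. Film for 3–5 minutes, drop entry and exit, and plot the standard deviation of mean trap intensity in a sliding 5-second window, relative to an empty trap. Low-peak cells that reach the high level should not be counted as lastingly slow. Extend some films, and treat the remaining fraction as an upper bound if it keeps falling.

Present time spent slow apart from cells that stay slow, giving the film length. Since the effect is known in traps, check free-swimming cells before carrying the fraction into your migration prediction, and describe bundling only as a possible explanation.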